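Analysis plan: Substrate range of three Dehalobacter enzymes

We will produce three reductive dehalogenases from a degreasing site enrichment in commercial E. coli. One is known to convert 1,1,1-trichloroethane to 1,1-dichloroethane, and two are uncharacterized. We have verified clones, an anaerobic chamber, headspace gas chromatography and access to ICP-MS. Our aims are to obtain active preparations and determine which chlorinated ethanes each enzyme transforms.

The customary route is to use T7 expression in BL21(DE3) and optimize protein yield. These enzymes need cobalamin and two [4Fe-4S] clusters, however, and that route can give so little activity that real substrates appear negative. We will proceed as follows.

1. Our starting system will be trc in DH5α, the choice expected to matter most. It can substantially outperform BL21(DE3) even with native B12 uptake. Should a strain engineered for iron-sulfur assembly become available, it will take priority for testing.

2. We will include btuCEDFB on high-copy pRSFDuet. Although nominally dependent on T7 polymerase, which DH5α lacks, it can increase cobalt loading and activity about twofold.

3. Using the known enzyme's trc construct, we will test each host with the helper and with its empty vector. The host ranking has limited support, and the helper's benefit has not been traced to transporter expression.

4. Cultures will grow aerobically in rich medium and receive 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, they will be chilled, purged with nitrogen, given iron and cysteine, and induced with 1 mM IPTG at 15 °C overnight. All subsequent handling will be anoxic.

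5. The primary outcome will be dichloroethane formed per amount of cells, in lysates containing titanium(III) citrate and methyl viologen. The uncharacterized enzymes will be screened only after this has identified the best system.

6. Each enzyme will be purified and compared with full loading of one cobalt, eight irons and eight acid-labile sulfides. Occupancy will be moles of cobalt divided by moles of enzyme. Specific activity divided by occupancy will estimate the activity of cobalamin-loaded enzyme. A steady value across conditions will point to loading as the cause of differences.

7. Negatives from poorly loaded preparations will be reported as inconclusive, since one system can nearly fill one enzyme and leave another mostly empty.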